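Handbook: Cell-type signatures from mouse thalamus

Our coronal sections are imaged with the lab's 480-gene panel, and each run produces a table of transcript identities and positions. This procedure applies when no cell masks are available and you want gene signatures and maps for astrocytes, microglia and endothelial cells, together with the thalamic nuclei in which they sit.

1. Build square grids of 10, 20, 30, 40, 60 and 90 µm, expecting to use about 40. Independent component analysis can pull scattered cell types out of mixed bins, so matching cell diameter is unnecessary.
2. Exclude bins below five transcripts, which carry little information, and apply sctransform with all genes retained.
3. Request about 100 FastICA components, since extras can be merged. Make each one's most extreme weight positive, as signs are arbitrary, and require kurtosis above 3.
4. List each component's contributors, the genes for which |loading − mean loading| is at least three standard deviations. A cell-type signature should have several.
5. Chart, by width, the fractions with exactly one contributor and with up to three. This check matters most, because sparse little bins can make single genes look like sources.
6. Leave a safe margin above the width where those fractions jump, while keeping thalamic nuclei distinct. Never choose by highest kurtosis, which favors tiny bins.
7. Confirm that each expected cell type shows several coherent markers. Repeat the sweep whenever the panel changes, because the 40 µm default rests on limited evidence.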